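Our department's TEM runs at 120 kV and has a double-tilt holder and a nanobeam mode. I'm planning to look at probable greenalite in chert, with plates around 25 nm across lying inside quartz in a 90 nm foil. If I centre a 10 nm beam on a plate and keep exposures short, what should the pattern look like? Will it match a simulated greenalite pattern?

Narrowing a probe selects an area, but it doesn't select a depth. In any transmission measurement, everything above and below the target contributes. When that material is crystalline, it also redirects electrons that the target has already diffracted.

Your beam will cross roughly 65 nm of quartz and 25 nm of plate. Expect quartz spots, generally weaker mineral spots, and extras at g(mineral) ± g(quartz). Even with the quartz spots deleted, the mismatch with your simulation could lead you to reject real greenalite.

At 200–300 kV, you can deliberately let the beam destroy the quartz lattice, which disorders faster than greenalite's, and then record a clean pattern. The reason isn't known and there are no measured dose thresholds, so I can't promise the same at 120 kV.

Try it on a plate you can spare. Save a starting pattern, then illuminate the plate and its surroundings at imaging intensity, stopping well short of a fully focused probe. Take patterns at intervals without tilting. Success would look like a diffuse ring near 4 Å with sharp mineral spots in their original places. New reflections at 2.97 and 2.53 Å would suggest decomposition to magnetite. If the plate decomposes or fades along with the quartz, use low-dose nanobeam on plates that reach both foil surfaces. By either route, work edge-on and look for the roughly 23 Å superlattice as well as the 7.2 Å basal spacing.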